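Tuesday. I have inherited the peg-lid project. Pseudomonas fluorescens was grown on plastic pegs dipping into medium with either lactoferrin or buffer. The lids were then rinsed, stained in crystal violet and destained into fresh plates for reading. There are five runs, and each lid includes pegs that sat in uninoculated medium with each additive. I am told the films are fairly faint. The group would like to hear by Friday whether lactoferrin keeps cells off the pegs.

My first instinct is to give each treatment its own sterile blank. What would that assume? Lactoferrin would have to hold as much dye on a colonised peg as on a sterile one. But a peg is just another plastic surface. Protein might coat it freely when alone, while bacteria might digest it or take up the space. A sterile peg could even end up darker than a colonised one. I would then be removing signal that the culture never had and calling the loss inhibition. That mechanism is unproven, and I don't know whether this protein and plastic behave that way, so I need to look.

First I'll confirm that all pegs were handled alike, then average replicates within each lid. That gives me cultures with protein and buffer, Cp and Cb, and their sterile counterparts, Sp and Sb. I'll plot all four untouched. Unless Cb stands clearly above Sb, I have too little film to see inhibition.

The decision that matters is to take Sb from both cultures. My effect is then D = Cp − Cb, and I'll test the five values against zero. The protein's own staining, I = Sp − Sb, gets a separate panel.

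Next I'll compare Sp with Cp. If Sp is clearly higher, it can't be the background, since a part can't exceed the whole. Rounding negatives up to zero wouldn't rescue it. If it is lower, I still haven't shown that the signals add.

How wrong could I be? Assuming colonised pegs keep between none and all of I, the truth is between D − I and D, give or take sampling error. A tiny I makes the choice of blank unimportant.

On Friday, I'll describe a D near zero as no detectable change in staining, with I alongside. A clearly negative D can't come from extra retained dye. A positive D below I might, so I would then sonicate fresh, unstained pegs and count colonies.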